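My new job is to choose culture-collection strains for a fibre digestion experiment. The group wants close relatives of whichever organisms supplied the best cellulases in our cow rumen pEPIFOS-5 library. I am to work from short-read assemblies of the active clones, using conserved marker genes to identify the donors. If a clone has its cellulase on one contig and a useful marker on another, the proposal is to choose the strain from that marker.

First I need to resolve each split clone with long reads, assembling the full circle with the vector still in it. My choice of strain depends on the marker and cellulase coming from the same genome, and sharing a clone does not establish that. Rumen pEPIFOS-5 fosmids can hold two separate inserts with two complete backbones between them. Adding up the contigs won't help me, since such a clone can give the usual total of just over 30 kb. I could end up buying a relative of the wrong organism.

I'll request MinION sequencing and look for reads that go from the cellulase contig across a whole backbone into the marker contig. Then I'll check the assembled circle with a digest that cuts the inserts and leaves the vector uncut.

If the contigs join without vector, I can use the marker. If vector separates them, I'll classify each insert independently and subclone to confirm which carries the activity. I'll order strains for split clones only after this, using the taxonomy of the active insert.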